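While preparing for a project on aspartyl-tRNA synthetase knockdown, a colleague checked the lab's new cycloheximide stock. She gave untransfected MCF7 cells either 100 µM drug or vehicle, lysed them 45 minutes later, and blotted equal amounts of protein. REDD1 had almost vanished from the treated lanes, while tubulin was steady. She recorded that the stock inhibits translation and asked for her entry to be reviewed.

Compare REDD1 with the vehicle lanes at the 45-minute harvest, just as she did. When synthesis stops abruptly, this short-lived protein keeps being degraded and quickly disappears, whereas stable tubulin persists.

REDD1 becomes unreliable after days of synthetase depletion, when production and turnover have had time to adapt and a normal band can conceal a severe defect. Her cells had no knockdown and less than an hour of treatment, so that concern does not apply. Her qualitative conclusion stands without metabolic labeling. Approve the entry and use the stock.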